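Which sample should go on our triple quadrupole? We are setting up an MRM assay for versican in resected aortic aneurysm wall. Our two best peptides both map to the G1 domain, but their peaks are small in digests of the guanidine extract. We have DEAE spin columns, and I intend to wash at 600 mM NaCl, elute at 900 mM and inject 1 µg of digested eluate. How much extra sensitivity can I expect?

Best answer: You will probably lose sensitivity. Keep those two peptides in the unfractionated digest.

Much of the G1 in aneurysm wall has been cut away from the glycosaminoglycan-bearing region, as in versikine. Without those chains it leaves in your wash or earlier, whether you use a spin column or a gradient. Removing background is unlikely to repay that loss, since the proteoglycan share of signal rises only around threefold. Your signal changes by roughly f/p, the fraction of G1 recovered divided by the fraction of protein recovered. If you kept 4% and 12%, respectively, your peaks would shrink to a third.

For chain-bearing versican, add G3 transitions and try the eluate. G3 tends to rise there, though that gain is uncertain. Report it separately, because adding it to a falling G1 can hide both changes.

The evidence is too limited to predict your particular peptides. Deglycosylate and trypsinise extract, flow-through, wash and eluate identically from a few donors, then inject equal amounts. On a blot, versikine in the wash and large versican in the eluate would confirm that the columns work.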